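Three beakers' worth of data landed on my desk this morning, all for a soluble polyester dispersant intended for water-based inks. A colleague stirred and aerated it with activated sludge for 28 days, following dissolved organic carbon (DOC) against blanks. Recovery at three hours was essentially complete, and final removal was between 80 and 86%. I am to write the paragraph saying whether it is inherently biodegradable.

The usual approach is to see full recovery at three hours, dismiss sorption and call the final removal biodegradation. Its flaw is that the check happens before most fragments exist. Whatever the dispersant splits into may settle onto flocs or glass without being oxidized, so true biodegradation could be far lower.

My paragraph will therefore give the removal figures and say that sorption remains unresolved. Before claiming more, I'll repeat the incubation in closed, pressure-logged bottles with sodium hydroxide traps, taking starting and final DOC from them too. I'll keep inherent-test loading, meaning 100–500 mg/L washed solids and 2.5–4 mg solids per mg carbon, so that a low result can't simply be blamed on a sparse inoculum. Replicates, blanks, a reference and a toxicity control will run for 28 dark days at 23 °C, all with oxygen to spare.

I'll subtract blank oxygen uptake and express the remainder as a percentage of theoretical demand. That figure must reach 60%. If it misses while DOC removal stays far higher, I'll report probable removal without mineralization.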